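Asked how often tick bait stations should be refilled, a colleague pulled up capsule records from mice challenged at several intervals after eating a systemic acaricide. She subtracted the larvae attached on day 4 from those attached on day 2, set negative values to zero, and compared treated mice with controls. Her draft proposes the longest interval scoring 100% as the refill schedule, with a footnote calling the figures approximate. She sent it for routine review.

Withdraw the 100% figure and establish the duration of protection from recovered replete larvae. A footnote cannot rescue an outcome that was never measured. Microscopy overlooks many feeding larvae, while dead and newly visible ones keep counts steady. The subtraction can thus show perfect control just as the drug is wearing off, making the proposed interval too long.

At each candidate interval, challenge about ten treated mice and ten concurrent controls with 40 larvae each. Cage them individually over moats and collect twice daily, from infestation until feeding has finished and at least through day 4. Subtract the treated mean replete count from the control mean, divide by the control mean, and multiply by 100. Do the same for nymphs after about eight weeks.

Show every mouse's yield alongside its plasma drug concentration. Survivors from one poorly dosed animal mean something different from protection fading across the group. Even these results will only suggest a schedule to test outdoors, because capsule experiments do not establish field efficacy.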